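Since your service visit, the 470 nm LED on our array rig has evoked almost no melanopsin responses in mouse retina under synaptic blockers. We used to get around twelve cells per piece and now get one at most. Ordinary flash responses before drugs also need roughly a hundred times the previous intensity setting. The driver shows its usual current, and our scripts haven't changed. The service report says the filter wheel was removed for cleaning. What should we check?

My best bet is that a neutral density filter is now in the light path, because the filters went back in different slots or the wheel was remounted out of register. An extra OD 2 would explain your hundredfold shift. Rods and cones can still respond when you turn the LED up, but melanopsin needs much more light and would mostly stay below threshold. Normal driver current says nothing about what reaches the retina.

Home the wheel, select your usual position and look at which filter is actually in the beam. Check for two stacked filters, a colour filter that blocks blue, or a wheel stopping between apertures. Then put a power meter, set to 470 nm, at the tissue plane and step through every position at a fixed current. If another slot restores the output, correct the filter order or position mapping.

If every position is dim, measure before and after the wheel. A large loss through an empty slot means the wheel is misaligned. Otherwise, look for an unseated light guide or fibre, a closed iris, or a displaced collimator or mirror. Suspect the LED itself only if it is weak directly at its output.

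Compare the final reading with your last calibration. If you have none, 10^13 to 10^14 photons/cm²/s, about 4 to 40 µW/cm² at 470 nm, should drive plenty of ipRGCs, with brighter steps recruiting the less sensitive ones. Check that the spot is centred and covers the array. Avoid compensating with extra current, since you are unlikely to have a hundredfold in reserve.

On the next retina, confirm that flash thresholds are back to their old settings before adding blockers. If you can't restore the output, send us the readings for each position and request a return visit. Meanwhile, you can bypass the wheel and use individual filters, recalibrating at the tissue plane.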